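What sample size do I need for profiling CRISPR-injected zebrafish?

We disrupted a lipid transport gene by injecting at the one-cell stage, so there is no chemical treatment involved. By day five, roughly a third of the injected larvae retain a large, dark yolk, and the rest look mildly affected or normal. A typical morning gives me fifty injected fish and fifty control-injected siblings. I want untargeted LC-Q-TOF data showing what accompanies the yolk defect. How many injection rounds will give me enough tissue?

**Best answer:** One round may supply enough tissue, because a five-day larva can be a complete sample. A sensitive Q-TOF can return about as many features from one fish as from ten once background and unreliable signals are removed.

Collecting dozens per tube would also undermine your question. Injected larvae are mosaic and differ in severity, so mildly affected fish would dilute whatever distinguishes those with dark yolks.

Grade each yolk and freeze every fish in its own labeled tube. Choose 8–12 injected larvae across the grades and as many control siblings. Freeze-dry them, homogenize each with beads in 500 µL of 80% isopropanol, and spin down. Your only mixture should be a technical reference made from leftover controls and diluted to the strength of one larva. Afterward, mark the yolk grades on a principal component plot to see whether profiles track severity.

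Not all groups get equal coverage from single fish, so use spare siblings to compare one, two and ten per extraction first. Look specifically for the lipids you care about, since matching totals can hide different compounds. Combine fish only if singles clearly miss what you need.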